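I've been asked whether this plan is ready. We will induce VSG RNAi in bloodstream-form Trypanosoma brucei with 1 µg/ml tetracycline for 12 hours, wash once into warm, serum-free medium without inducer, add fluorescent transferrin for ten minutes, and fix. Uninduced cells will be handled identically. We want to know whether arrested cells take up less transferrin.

A generous dose followed by one wash makes me pause, because whatever survives a wash may go on acting. That misleads when the answer depends on the action stopping. If I were testing recovery, leftover inducer could prolong knockdown and make the arrest look less reversible, so I'd titrate doxycycline to the lowest fully arresting dose, starting around 300 pg/ml.

But these cells are fixed ten minutes later, and I want them still arrested. Some tetracycline may well remain, yet it could only maintain the state I'm measuring. Minimal dosing is for experiments that need RNAi to switch off. I'll keep 1 µg/ml and the single wash, and run the assay as written.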